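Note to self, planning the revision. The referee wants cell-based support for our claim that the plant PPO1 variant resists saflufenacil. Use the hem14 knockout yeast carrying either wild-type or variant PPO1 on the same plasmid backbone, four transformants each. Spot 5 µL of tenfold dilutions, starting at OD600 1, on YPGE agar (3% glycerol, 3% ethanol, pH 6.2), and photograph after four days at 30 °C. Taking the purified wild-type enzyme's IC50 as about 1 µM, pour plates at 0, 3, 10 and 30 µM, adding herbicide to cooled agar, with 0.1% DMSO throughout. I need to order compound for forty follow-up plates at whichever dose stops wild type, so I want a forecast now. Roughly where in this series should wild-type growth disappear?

The tempting forecast is 3 to 10 µM, a few times the IC50. But that IC50 describes purified enzyme, and I need to know what concentration in agar leaves too little activity inside a cell to support growth.

Could the yeast grow without needing PPO1? Glycerol and ethanol require respiration, which requires heme, and HEM14 is deleted, so growth should depend on the plant enzyme. Rich medium is unlikely to supply enough heme to bypass that. DMSO at 0.1% is harmless and matched, and adding compound to cooled, mildly acidic agar makes extensive breakdown unlikely.

Getting it to the target is harder to dismiss. Saflufenacil is a weak acid, with a typical quoted pKa of about 4.4. At pH 6.2, only about 1.6% is in the neutral form that crosses membranes readily. That doesn't fix the internal concentration, because a more alkaline cytosol can trap the anion, but it does suggest slow entry for a fairly large, polar molecule. Yeast also has effective drug exporters such as Pdr5 and Snq2, and nothing in my strain description disables them. Slow entry set against export could hold the internal level far below that in the plate.

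Do I have enough margin to absorb that? With simple inhibition and inside matching outside, 30 µM would still leave about 3% activity. Enzyme expressed from a plasmid may be in considerable excess of the heme requirement, and accumulating substrate could compete with the inhibitor. Four days also gives slowed cells time to fill a spot. Porphyrin phototoxicity makes these herbicides potent in leaves, but I can't count on it in an ordinarily dark incubator. Even my top dose therefore needs good penetration and little spare enzyme to stop growth.

My forecast is that wild-type growth disappears nowhere in this series, with at most some weakening of the dilute spots at 30 µM. I'm moderately confident, since limited exposure and spare capacity are inferred, not measured. I'll hold the order for forty plates until a small pilot with both alleles, extending towards 1 mM as solubility allows and with matched DMSO, shows whether a discriminating dose exists.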